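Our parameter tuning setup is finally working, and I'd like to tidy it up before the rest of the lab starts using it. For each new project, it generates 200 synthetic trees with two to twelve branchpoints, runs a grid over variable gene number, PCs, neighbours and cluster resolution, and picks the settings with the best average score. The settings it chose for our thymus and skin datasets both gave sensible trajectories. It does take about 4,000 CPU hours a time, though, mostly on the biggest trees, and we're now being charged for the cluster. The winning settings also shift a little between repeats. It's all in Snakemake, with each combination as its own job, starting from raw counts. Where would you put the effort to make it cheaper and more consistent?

I'd first stop starting every combination from raw counts. Split the Snakemake rules so that you normalise once per tree, run PCA once per gene number at the maximum PC count and slice it, and build each neighbour graph once. Loop over resolutions within one job. Snakemake's benchmark directive will show what remains expensive and whether you're paying for unused cores or memory.

Check that the biggest trees are worth paying for, too. Some generators, including Splatter's paths mode, let branches fold back as forks accumulate, so you may be tuning for accidental overlaps. If nearest neighbours in normalised expression often join segments sharing no branchpoint, drop those trees or try another simulator, unless your tissue has similar convergence.

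Next, prune the grid in rounds. Run everything on about 20 trees, the best quarter on 60, and the best five or so on all 200, or all you keep. Keep a spread of tree sizes in each round, since small trees may favour different settings. You can test this by replaying it on your existing scores.

The shifting winners probably reflect near ties, which is harmless. Fix the trees and algorithm seeds, compare settings on the same trees, and treat those within one standard error of the best, using paired differences, as equivalent. Take your default if it qualifies, and otherwise a cheap setting near the middle of that group.

Finally, try the thymus settings on the skin simulations and vice versa. If little is lost, make one the lab default and retune only for quite different depth, cell numbers or platform. That could save more than everything else combined.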